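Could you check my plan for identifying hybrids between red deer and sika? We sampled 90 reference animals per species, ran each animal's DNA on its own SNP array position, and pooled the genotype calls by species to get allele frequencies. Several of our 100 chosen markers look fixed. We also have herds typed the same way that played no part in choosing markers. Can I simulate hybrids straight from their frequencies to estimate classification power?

Yes, you can. Divergence can be exaggerated when DNA from several animals is physically mixed and frequencies are inferred from array intensity, which adds error and may miss rare alleles. Each of your deer was genotyped separately, so your frequencies are ordinary allele counts and need no pooling adjustment.

Apply your usual genotype quality filters, then simulate parentals, F1s, F2s and backcrosses from the independent herds' frequencies. Classify them and report the proportion correctly assigned in each class, with its uncertainty. Using those herds already addresses the optimism that comes from selecting markers.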